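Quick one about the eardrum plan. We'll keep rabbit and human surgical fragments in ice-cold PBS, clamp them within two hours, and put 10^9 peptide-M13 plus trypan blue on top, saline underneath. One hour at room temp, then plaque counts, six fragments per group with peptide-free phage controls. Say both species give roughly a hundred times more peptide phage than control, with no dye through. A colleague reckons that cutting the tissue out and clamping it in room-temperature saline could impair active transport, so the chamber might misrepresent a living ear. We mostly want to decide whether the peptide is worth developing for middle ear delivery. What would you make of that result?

I'd take that as a good reason to develop the peptide. A roughly hundredfold advantage with no dye through, in both rabbit and human tissue, points to peptide-dependent passage across an intact eardrum.

Your colleague is right that excision and cooling could slow active transport, but that would tend to shrink the peptide's advantage. To mislead you about pursuing it, the preparation would have to create a route that only peptide phage can use, in both species. Ordinary damage or poor seals would admit control phage and dye too. Both groups get the same handling, and two hours on ice followed by one at room temperature is mild treatment for such thin tissue.

I wouldn't use the chamber rate to set a dose, since a living ear at 37°C may well transport faster and also clears what arrives. That doesn't alter your decision. Go on to live animals, measuring middle ear delivery and hearing, and attach the cargo you actually want to carry.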